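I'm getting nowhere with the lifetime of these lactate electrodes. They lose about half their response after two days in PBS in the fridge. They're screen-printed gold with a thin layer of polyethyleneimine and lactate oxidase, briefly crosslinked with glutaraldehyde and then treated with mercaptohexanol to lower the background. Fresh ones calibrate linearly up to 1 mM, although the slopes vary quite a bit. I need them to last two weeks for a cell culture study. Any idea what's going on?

I suspect the enzyme layer is coming off the gold. Polyethyleneimine is only adsorbed, and glutaraldehyde links it to the enzyme without anchoring either to the electrode. Mercaptohexanol binds gold more strongly and can undercut the film, which could explain the variable slopes too.

Leave out the mercaptohexanol as a quick fix, or better, put an anchoring thiol down first. Clean the gold by cycling in 0.5 M sulfuric acid, apply 10 mM cysteamine for two hours, rinse, and then add your polymer and enzyme and crosslink. Keep thiols off the silver reference. If the background is too high, try including some mercaptohexanol in that first thiol step.

The next candidate is inactivation, because lactate oxidase often keeps poorly when wet. Rinse the electrodes, dry them from 2 to 5% trehalose, and refrigerate them sealed with desiccant. Enzyme may also be leaching from a lightly crosslinked film. Adding about 10 mg/mL BSA to the enzyme and crosslinking with roughly 0.25% glutaraldehyde for a timed 30 minutes is a reasonable starting point.

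To tell these apart, make electrodes with and without mercaptohexanol, store three of each wet and three dry, and compare each with its own initial slope after two days. Better survival without the thiol points to displacement, while similar losses in both wet groups point to leaching or inactivation. Use small storage volumes and test them with lactate, peroxidase and Amplex Red, since activity there means enzyme has escaped. Also check a faded electrode with hydrogen peroxide. If that response has fallen too, look at the gold or the reference.

For the culture study, I'd sample the medium and measure it with dry-stored electrodes calibrated that day, or freeze the samples and run them together. Lactate can reach 10 to 20 mM, so dilute about twentyfold to fiftyfold. If you need continuous readings, add an outer polyurethane membrane to retain enzyme and extend the range, and test its lifetime in medium at 37 °C first.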